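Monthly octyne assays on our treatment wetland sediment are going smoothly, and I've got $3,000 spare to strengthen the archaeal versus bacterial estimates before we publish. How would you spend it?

I'd first confirm that octyne stops the bacteria in your sediment. A standard dose can leave them substantially active, even with tight replicates and a flat acetylene control, and that activity gets counted as archaeal. As a rough budget:

- Put $1,500 into two-week incubations of two contrasting sediments with no inhibitor, replenished octyne or acetylene, measuring nitrate and amoA before and after. Bacterial amoA rising alongside nitrate under octyne indicates incomplete inhibition. If you compare depths, test each, since uneven inhibition can mimic a depth trend.
- Use $500 for a dose check on the same sediments, with 0, 2, 4, 8 and 16 µM dissolved octyne plus an acetylene control, in triplicate. A plateau around your working dose supports the split if bacterial growth is also blocked.
- Keep $1,000 for quantifying archaeal, betaproteobacterial and comammox amoA in about 16 samples spanning your seasons. Comammox matters because it can be abundant in treatment wetlands and octyne doesn't assign it cleanly.

If you already have seasonal qPCR data, measure amoA transcripts by RT-qPCR instead, which gets closer to activity. If molecular work isn't practical, try PTIO as a complementary archaeal inhibitor, titrating from about 100 µM because its selectivity varies in sediment.

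Start freezing a few grams from every collection at −80 °C now. When you publish, report the rates as octyne-sensitive and octyne-resistant, with confidence intervals, and assign them to bacteria and archaea if the checks pass. Otherwise, treat the resistant rate as an upper bound on archaeal activity, or estimate inhibition for each sediment by fitting nitrate and amoA together.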